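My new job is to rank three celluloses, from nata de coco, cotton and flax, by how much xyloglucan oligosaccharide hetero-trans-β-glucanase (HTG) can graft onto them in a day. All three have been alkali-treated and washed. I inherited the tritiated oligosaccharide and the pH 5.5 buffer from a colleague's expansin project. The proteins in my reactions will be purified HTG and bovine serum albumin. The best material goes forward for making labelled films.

What matters most is giving each material identical treatment, so I will weigh 20 mg dry portions in triplicate and supply them all from one reaction mix at pH 5.5.

Does the buffer's history matter? I remember that pH 5.5 is a poor choice for showing that expansin enhances grafting, since the enhancement fades there and shows best around 4.5. But I am adding no expansin. I simply want to know how well HTG uses each cellulose, so its optimum suits me and I need no pH scan.

Each portion gets 30 µl containing the same HTG dose, 1 kBq of label, 0.15 M succinate and 0.33 mg/ml albumin. Each material also gets inactive-enzyme blanks, as fibres may trap label differently. After 24 hours sealed at 22°C, I will stop with formic acid and wash with cold alkali, hot alkali and running water, using resistant vessels and a face shield. Then I will count, subtract the matching blanks and rank by counts per milligram, treating differences within replicate scatter as ties.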